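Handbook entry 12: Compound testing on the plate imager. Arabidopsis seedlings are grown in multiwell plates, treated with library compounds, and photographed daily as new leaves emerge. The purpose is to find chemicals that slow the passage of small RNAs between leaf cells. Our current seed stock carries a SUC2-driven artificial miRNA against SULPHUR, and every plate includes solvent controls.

Most people would first score shrinking vein halos. However, phloem delivery through primary plasmodesmata can sustain halos despite impaired local movement.

1. Drive the miRNA from epidermal ATML1 instead, because bleaching then requires crossing secondary plasmodesmata.
2. Select partially regreened blades, since complete suppression is unlikely.
3. Check that epidermal SULPHUR stays silenced, which argues against general silencing failure.
4. Before rejecting compounds that lower miRNA abundance, calculate the mesophyll/epidermis miRNA ratio. A value below solvent controls suggests impaired movement.

The supporting evidence comes from few mutants, so check chemical hits with an independent movement assay.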